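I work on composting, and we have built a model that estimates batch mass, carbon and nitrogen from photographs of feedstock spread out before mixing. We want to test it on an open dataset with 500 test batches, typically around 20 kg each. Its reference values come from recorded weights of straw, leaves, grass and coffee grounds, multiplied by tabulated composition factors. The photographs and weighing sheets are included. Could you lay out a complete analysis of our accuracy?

Most of your care should go into verifying the references, because each wrong weight passes straight into the calculated carbon and nitrogen. Direct scoring would blame your model for it.

If k of n references are too high by a large amount E, mean absolute error (MAE) rises by about kE/n, and the residual standard deviation grows from s to about sqrt(s² + kE²/n). Suppose one of your batches were overstated by 200 kg. That would add about 0.4 kg to MAE and turn a 2 kg standard deviation into roughly 9 kg.

Finish the first four steps without seeing predictions.

1. List the quartiles, standard deviation, minimum and maximum of each target in every split. Flag physically impossible batches. Skew by itself is normal.
2. Compare each feedstock weight with its usual range, and check that the weights sum to the batch mass. An ordinary total can hide a bad component.
3. Consult the photographs and sheets for flagged batches. Change a weight only when independent evidence supports the replacement, then recalculate mass, carbon and nitrogen.
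4. Retain authentic large batches, leave irreparable ones out of the corrected version, and record each decision.
5. Evaluate the same predictions against both versions. Taking d as prediction minus reference, calculate MAE = mean(|d|), percentage error = 100 × MAE / mean(reference), and Bland–Altman limits = mean(d) ± 1.96 × SD(d). Use each version's own reference mean.
6. Report both evaluations and the numbers changed or excluded. One preserves comparability, and the other better reflects accuracy.
7. Inspect the Bland–Altman plots for isolated points still controlling the limits. If you try several models, examine batches that nearly all miss. These may contain unlisted material or just be difficult, so never remove one for its residual alone.

How much this matters for compost depends on the mistakes present, which your paired scores will show. If the audit uncovers none, a single evaluation is enough.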